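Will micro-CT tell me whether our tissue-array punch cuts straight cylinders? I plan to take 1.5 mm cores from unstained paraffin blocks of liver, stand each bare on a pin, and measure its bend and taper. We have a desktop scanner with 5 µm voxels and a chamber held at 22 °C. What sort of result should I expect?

Best answer. Melting is the usual fear, but histology wax stays solid at 22 °C. You are also scanning two intermingled materials of similar density, and a modest source can struggle to separate those. Probably for that reason, the inside of embedded liver may appear an even grey, though reports differ between labs. People who need the internal anatomy should test paraffin on their own machine, and can turn to freeze-drying fixed tissue, with histology afterwards, if it fails.

Your interiors may well look grey too. But bend and taper depend only on the outer surface, where the core meets air, and that outline will be clear whether or not a single sinusoid shows. Freeze-drying, which can shorten liver by a third, has nothing to offer this measurement. Scan the wax cores as planned, check the surface threshold as usual, and measure the outlines.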